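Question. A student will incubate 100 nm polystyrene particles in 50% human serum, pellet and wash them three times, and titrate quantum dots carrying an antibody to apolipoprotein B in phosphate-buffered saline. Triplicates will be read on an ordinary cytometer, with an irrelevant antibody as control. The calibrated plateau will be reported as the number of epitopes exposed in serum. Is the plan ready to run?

Model answer. Exposure is measured in one state and claimed for another. How much of a target is seen depends on what lies over it, and preparation can add or remove that layer. Thus heating fixed brain sections reveals a reporter protein in cells that had looked almost negative, probably by undoing masking.

The student's washes are an unintended unmasking step, probably removing a loose outer shell of serum proteins. The reported count could be ten to twenty times too high.

The plan therefore needs a serum arm. Labelling in 50% serum yields around 5–20% of the buffer fluorescence, even when free target is depleted and no epitopes have left. Titrate in serum with confirmed depletion for an hour at 37 °C, and read without washing. Keep every sample near 10¹² particles/mL, so that many contribute to each event. Show that particles taken from that serum and washed regain full labelling in buffer, and that prelabelled, washed particles stay bright in serum. With loss and quenching thus excluded, report the count from the serum plateau.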